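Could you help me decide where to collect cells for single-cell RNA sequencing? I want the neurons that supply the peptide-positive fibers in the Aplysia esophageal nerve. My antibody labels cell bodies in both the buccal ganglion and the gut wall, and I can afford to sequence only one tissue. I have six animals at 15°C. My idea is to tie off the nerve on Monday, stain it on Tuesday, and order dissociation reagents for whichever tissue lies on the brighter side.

Move the fixation to Thursday, and choose your tissue by which side loses staining. Fast transport suggests an overnight pileup, but that may never appear. The useful change is probably degeneration of axons separated from their cell bodies, which takes about three days to show reliably. Tuesday's chance differences could send your budget to the wrong tissue.

On Monday, anesthetize each animal and tie one esophageal nerve with 6-0 silk, midway between the ganglion and the first branches, tightly enough to sever the axons. Leave its partner alone, close the wound, and return the animal to 15°C.

At 72 hours, fix both nerves attached to the ganglion, then immunostain. Compare each segment along its length with the untied nerve. If the ganglion side has faded, most fibers come from the periphery, so the gut wall is your candidate. If the gut side has faded, favor the ganglion.

Evidence for this timing is limited, so keep two animals for a later fixation. Before sequencing, locate the cells with biocytin backfills and peptide staining in several preparations.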